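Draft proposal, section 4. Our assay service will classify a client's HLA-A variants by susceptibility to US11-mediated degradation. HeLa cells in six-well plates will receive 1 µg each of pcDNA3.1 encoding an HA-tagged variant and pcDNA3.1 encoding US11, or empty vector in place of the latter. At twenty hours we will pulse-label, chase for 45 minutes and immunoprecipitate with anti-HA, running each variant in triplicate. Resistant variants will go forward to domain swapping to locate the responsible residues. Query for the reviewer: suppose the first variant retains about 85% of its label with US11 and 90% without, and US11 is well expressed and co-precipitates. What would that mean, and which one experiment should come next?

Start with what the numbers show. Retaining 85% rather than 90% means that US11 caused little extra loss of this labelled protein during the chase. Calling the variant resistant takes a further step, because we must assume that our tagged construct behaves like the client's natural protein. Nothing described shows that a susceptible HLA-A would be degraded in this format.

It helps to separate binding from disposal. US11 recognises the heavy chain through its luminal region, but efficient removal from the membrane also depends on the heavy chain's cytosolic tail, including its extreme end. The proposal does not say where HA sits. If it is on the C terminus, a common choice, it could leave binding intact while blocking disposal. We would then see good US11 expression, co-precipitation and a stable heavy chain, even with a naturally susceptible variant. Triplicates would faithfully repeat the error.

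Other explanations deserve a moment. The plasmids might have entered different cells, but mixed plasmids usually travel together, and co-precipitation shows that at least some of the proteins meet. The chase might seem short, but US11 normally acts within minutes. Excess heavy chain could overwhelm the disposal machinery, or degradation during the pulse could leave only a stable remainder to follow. Each chain that US11 catches must be ubiquitinated and pulled from the membrane by host proteins, whose supply we have not increased. Meanwhile, a microgram of pcDNA3.1 drives heavy chain synthesis from the strong CMV promoter. Can disposal keep pace? If it cannot, even susceptible chains will queue, bound to US11, and more US11 will not clear them. The plasmid map will settle the tag's position, and the existing starting bands will show any loss during the pulse. Neither needs a new experiment, whereas the heavy load is built into every well.

Whether that load is too much cannot be calculated. It has been found experimentally that CMV-driven class I can stay largely stable in HeLa yet be degraded under a weaker promoter. The evidence is qualitative, and saturation is only the probable cause.

The result therefore does not establish resistance, since excess substrate may be masking degradation. Hold the swaps and repeat the pulse-chase with the variant under a weaker promoter such as SFFV U3, leaving US11 unchanged. Confirm that expression has fallen, and include identically built HLA-A2.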